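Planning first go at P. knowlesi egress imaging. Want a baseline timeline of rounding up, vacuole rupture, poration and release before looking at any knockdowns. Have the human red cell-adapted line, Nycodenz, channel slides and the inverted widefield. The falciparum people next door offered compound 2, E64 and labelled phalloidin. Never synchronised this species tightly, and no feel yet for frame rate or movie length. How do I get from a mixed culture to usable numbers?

Synchronise first. Enrich schizonts on 55% Nycodenz working solution, let them invade fresh cells for 1 to 2 hours, then remove leftover schizonts on another cushion. Purify again as segmenters appear, smearing from 24 hours (the cycle is about 27).

Hold them in 1 to 2 µM compound 2 for 2 to 3 hours, since longer arrest costs viability. Wash twice in warm medium, add phalloidin and load a prewarmed slide. Film at 37°C every 5 seconds for 30 to 40 minutes, using DIC and dim fluorescence. Omit E64, which blocks release and, in falciparum, may delay earlier steps too. That is unsettled, so check against an untreated channel if you use it later.

Time rounding, vacuole rupture (merozoites spread), poration (phalloidin entry) and release from the first wash. Aim for 50 cells in each of three preparations, comparing medians and counting failures. If stages blur together, try one frame per second.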